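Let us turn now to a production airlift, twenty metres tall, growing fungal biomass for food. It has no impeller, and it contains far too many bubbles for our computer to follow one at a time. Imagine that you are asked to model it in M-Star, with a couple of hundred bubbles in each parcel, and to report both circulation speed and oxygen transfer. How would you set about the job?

Set the third-law coupling exponent to 1, with the smallest parcels you can afford. If that is unstable, as it can be at this scale, use 0.9, but don't assume you have recovered all the circulation.

Why bother? A parcel exerts one bubble's force times its bubble count raised to that exponent. At the default of 0.5, two hundred bubbles push like fourteen. Velocity falls while kLa rises, so healthy oxygen transfer can fool you. Check each against individual tracking in a scaled-down model, and let plant measurements pick the most realistic setting.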